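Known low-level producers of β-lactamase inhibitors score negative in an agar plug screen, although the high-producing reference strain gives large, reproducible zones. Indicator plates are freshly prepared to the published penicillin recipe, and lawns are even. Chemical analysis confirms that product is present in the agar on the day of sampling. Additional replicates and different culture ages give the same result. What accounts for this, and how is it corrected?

The likeliest explanation is that the penicillin concentration is too far below the MIC of your indicator strain. Nearly all its β-lactamase must then be inhibited before growth stops, which only a strong producer achieves. A published concentration, such as the usual 6 µg/mL penicillin G for Klebsiella, can suit abundant clavulanic acid yet miss weaker activity, and a high-producing control conceals the poor sensitivity.

With Klebsiella, first compare the weak producers at 0, 6 and 60 µg/mL. Treat 60 as a starting point. If the lawn thins, zones stay absent or you use another indicator, recalibrate from step 1. Otherwise, go to step 3.

1. Determine the penicillin MIC in twofold steps, using the screen's own agar, inoculum and incubation conditions.
2. Pour plates at one eighth, one quarter and one half of that MIC, and compare them with the current recipe using clavulanate dilutions and the weak producers. Zones appearing at higher penicillin concentrations confirm the diagnosis.
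3. Adopt the highest concentration that reliably gives an even lawn.
4. If zones remain marginal, use thinner agar, wider plugs and about two hours of refrigerated prediffusion. A lighter inoculum also helps, but recheck the MIC afterwards.
5. Include a weak producer or a near-threshold clavulanate disc in every run, and test hits on penicillin-free plates to exclude ordinary antibiosis.

If the clavulanate detection limit improves but the producers stay negative, their products may still be too dilute, enter cells poorly or miss the indicator's enzyme. Test concentrated extracts, or use a nitrocefin assay on indicator lysate, which removes the permeability barrier. Isolates previously scored negative will need rescreening.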